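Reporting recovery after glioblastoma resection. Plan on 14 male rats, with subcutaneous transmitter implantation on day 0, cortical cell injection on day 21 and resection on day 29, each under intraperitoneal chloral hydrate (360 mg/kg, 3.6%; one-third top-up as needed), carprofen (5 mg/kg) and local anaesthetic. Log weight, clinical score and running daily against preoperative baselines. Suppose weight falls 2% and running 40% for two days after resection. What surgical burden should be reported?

Weight and voluntary running reflect the whole procedure, including anaesthesia, with running usually the more sensitive measure. Intraperitoneal chloral hydrate can cause peritonitis or ileus, so could three exposures explain the dip? That risk rises with concentration, and 3.6% is dilute, with sessions 21 and 8 days apart. Significant abdominal injury would also be expected to cause distension, worsening scores and persistent weight changes, which fits poorly with a 2% loss lasting two days. Any minor irritation would only overstate an already small effect. Report a mild, transient postoperative burden for resection under this anaesthetic and analgesic regimen, with weight down 2% and running down 40% from preoperative baseline for two days.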